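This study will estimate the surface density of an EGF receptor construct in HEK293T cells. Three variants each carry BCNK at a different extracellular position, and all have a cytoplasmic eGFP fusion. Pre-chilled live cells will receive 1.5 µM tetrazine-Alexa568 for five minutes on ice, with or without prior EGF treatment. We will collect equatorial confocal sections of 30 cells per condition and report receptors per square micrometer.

The customary analysis takes efficiency from 1 − exp(−k[dye]t), but solution constants overstate labeling on cells and can understate density up to about fivefold. We anticipate a brief burst, then sluggish accumulation, reaching around one fifth at exposed positions. We will not pursue completion, since added time, heat and dye yield progressively less, and higher doses can injure cells.

Efficiency will instead be measured for every position and ligand state. Solution fluorescence correlation spectroscopy at the acquisition settings will provide each fluorophore's count rate per particle, B. The dye will first be unquenched with 500-fold excess BCNK for 30 minutes.

Unsaturated photon counts within a shared membrane mask will give N = mean counts / (pixel dwell time × B). With R = N(eGFP)/0.8, efficiency will be N(dye)/R and density will be R/(πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.

We will require negligible staining without BCNK and no dependence of efficiency on expression. Because experience varies between laboratories, the analyst must check the anticipated yield against these measurements.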